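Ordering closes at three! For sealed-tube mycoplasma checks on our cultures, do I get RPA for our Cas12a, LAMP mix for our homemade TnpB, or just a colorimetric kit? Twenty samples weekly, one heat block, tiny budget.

Get the colorimetric LAMP kit, provided it's a mycoplasma kit with primers and a positive control included. It needs one heat block, stays sealed and works straight away, and at twenty samples a week, developing your own assay would probably eat any savings. Before ordering, check that it covers the usual culture species, especially M. orale, M. hyorhinis, M. arginini, M. fermentans, M. hominis and Acholeplasma laidlawii. Allow about 25 reactions weekly, including controls and repeats.

Sample supernatant from dense cultures two to three days after a medium change. Follow the kit's protocol, typically 1 to 2 µL at 60 to 65 °C for 30 to 60 minutes. Spent medium can shift a pH dye by itself, so note the colour before heating, and spike one sample with positive control to check for inhibition. Add mineral oil if your block has no heated lid, and bin the tubes unopened.

RPA with Cas12a is the better choice if you already have validated primers and guides and want extra specificity. Both work at 37 to 39 °C, but you'll need reporter and a blue light. I'd skip TnpB, since the common ones don't survive LAMP temperatures.

If the kit is over budget, test each line monthly, or use published 16S PCR primers if you can borrow a cycler and accept opening tubes.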